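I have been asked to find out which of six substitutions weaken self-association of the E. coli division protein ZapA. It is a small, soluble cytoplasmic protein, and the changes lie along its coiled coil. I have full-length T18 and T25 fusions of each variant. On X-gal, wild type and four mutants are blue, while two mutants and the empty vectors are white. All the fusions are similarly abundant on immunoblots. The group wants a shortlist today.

Can I trust the four blue mutants? I would hesitate if this were an anchored protein pairing through a periplasmic domain. Crowding in the membrane or bridging by periplasmic partners might then keep weakened mutants positive, and I would remove the anchor and test the domain in the cytoplasm. But ZapA is already soluble and cytoplasmic, with no anchor to remove. Full-length fusions are the right constructs, so I will read the plates as usual. The two white mutants go on the shortlist, and the other four show no detectable defect.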